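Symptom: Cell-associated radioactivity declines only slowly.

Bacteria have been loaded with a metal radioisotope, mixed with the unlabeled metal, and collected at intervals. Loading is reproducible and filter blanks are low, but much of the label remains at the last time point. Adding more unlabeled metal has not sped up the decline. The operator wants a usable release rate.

Stop raising the chase, since it may be overloading the cells. Surplus metal can inhibit them or dilute internal tracer, slowing label loss even if total export has not fallen. Determine this strain's half-inhibitory concentration for growth, and restart near a tenth of it, keeping a large excess over tracer. Test several doses, measuring total cellular metal by ICP-MS before and after each. Reject doses at which metal soars and label loss slows. Evidence across organisms is thin, and strong exporters may be unaffected, so confirm the cause with these measurements.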